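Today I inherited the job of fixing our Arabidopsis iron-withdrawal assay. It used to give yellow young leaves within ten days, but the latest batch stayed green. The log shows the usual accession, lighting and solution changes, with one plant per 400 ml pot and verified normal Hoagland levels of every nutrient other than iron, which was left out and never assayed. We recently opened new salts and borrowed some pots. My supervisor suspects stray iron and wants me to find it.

Testing the supposedly iron-free solution for iron comes first, both freshly mixed and after it has stood in the borrowed pots.

I would hesitate to chase contamination if many plants shared a small volume, or if manganese and zinc had both been diluted. Those metals enter through transporters induced by iron starvation and appear to aggravate chlorosis, so a small supply can keep leaves green without any extra iron. Here, though, each plant has 400 ml to itself with normal manganese, zinc and sulphate. That explanation does not apply, and the ordinary search is the right one.

1. I will submit those solutions for iron analysis along with our water, each stock and a blank, all in acid-washed tubes. Iron in the fresh mix would point to the ingredients or mixing equipment, while a rise on standing would implicate the pots.
2. I will replace any contaminated stock, acid-wash the pots and lids, and rinse them thoroughly with ultrapure water.
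3. I will check the transfer routine, making sure that roots are rinsed and that plant supports do not carry over the old iron-containing solution.
4. I will rerun the assay in replicate pots with iron-supplied controls, leaving the density, recipe and renewal schedule as they are.
5. After ten days, I will cut discs from leaves that developed during treatment and extract them in pure acetone away from light. From the absorbances at 661.6 and 644.8 nm, chlorophyll in µg/ml is 7.05 × A661.6 + 18.09 × A644.8. Multiplying by extract volume and dividing by disc area puts it on an area basis.

If I find an iron source and yellowing returns once it is removed, I can put the assay back into routine use. If everything tests clean, I will measure leaf metals and review how much iron the plants received before transfer.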